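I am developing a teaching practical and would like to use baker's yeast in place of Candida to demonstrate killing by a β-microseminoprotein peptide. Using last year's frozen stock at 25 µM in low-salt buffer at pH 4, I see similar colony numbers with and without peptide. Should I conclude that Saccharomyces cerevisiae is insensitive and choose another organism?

You cannot judge the yeast until you know the stock is working. Stored peptide can look inactive even in acid, probably through bound trace calcium, and EDTA can restore its killing.

Premix peptide and EDTA to give 25 µM each, incubate with cells for four hours at 37°C, and compare colonies with a 25 µM EDTA-only control, since chelation can itself inhibit yeast. Run Candida albicans identically, because susceptibility may not carry across species. If the mixture kills Candida but spares baker's yeast, and both tolerate EDTA alone, choose another organism.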